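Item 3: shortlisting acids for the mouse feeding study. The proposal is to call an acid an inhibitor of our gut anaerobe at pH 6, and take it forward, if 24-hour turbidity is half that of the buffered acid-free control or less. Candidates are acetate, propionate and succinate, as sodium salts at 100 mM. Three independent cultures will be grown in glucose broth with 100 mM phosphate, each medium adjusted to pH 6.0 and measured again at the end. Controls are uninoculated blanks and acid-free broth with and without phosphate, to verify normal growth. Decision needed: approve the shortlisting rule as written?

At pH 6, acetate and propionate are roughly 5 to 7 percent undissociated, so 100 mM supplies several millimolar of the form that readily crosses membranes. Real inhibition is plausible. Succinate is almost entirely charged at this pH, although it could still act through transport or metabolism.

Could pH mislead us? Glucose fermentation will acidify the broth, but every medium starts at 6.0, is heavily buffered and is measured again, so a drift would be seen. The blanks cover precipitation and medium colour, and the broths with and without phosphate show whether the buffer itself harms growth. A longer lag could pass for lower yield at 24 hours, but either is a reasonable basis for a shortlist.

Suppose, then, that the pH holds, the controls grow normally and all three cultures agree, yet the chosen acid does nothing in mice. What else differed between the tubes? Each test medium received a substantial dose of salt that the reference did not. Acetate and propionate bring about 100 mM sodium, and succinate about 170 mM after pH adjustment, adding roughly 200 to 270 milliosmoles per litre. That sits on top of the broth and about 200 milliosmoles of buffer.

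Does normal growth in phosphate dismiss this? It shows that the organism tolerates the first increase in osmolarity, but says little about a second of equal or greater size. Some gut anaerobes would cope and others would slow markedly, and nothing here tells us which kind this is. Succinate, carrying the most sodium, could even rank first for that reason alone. Would the ranking survive if the first load were removed, then? We want to describe what the acid does, but we would only ever see it acting together with strong phosphate. The direct test is to take phosphate away from the acid tubes too. I cannot predict the result from the chemistry.

There is some empirical reason to take this seriously, although the evidence is thin. At about pH 6, an otherwise harmless 100 mM phosphate can turn partial inhibition by propionate into complete arrest, and can make succinate inhibitory when it is not so alone. The mechanism is uncertain.

I would withhold approval until each acid has been tested at 100 mM with 0, 10, 50 and 100 mM phosphate, using three cultures and an acid-free control at every level. Since less buffer may let the broth acidify, read the final pH values first and choose the weakest buffer that keeps drift within roughly 0.3 units. Shortlist the acids that halve turbidity against their control in that medium. Inhibition seen only in strong phosphate should not earn a place in the mouse study.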